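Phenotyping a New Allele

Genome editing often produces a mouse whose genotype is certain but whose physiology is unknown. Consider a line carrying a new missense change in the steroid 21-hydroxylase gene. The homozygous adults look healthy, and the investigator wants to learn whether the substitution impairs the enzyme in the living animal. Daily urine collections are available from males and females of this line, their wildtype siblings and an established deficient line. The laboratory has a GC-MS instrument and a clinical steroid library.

An enzyme block can be sought through lost product or accumulated precursor. Here the precursor is more informative, since progesterone can rise far more steeply than corticosterone falls. Moreover, urinary tetrahydrocorticosterone escapes detection even in normal males, which restricts it to a supporting role in females.

Progesterone accumulates because the adult mouse adrenal has no CYP17A1. Before excretion it undergoes more hydroxylation than human pathways would predict. The compound to seek in either sex is therefore **tetrahydroprogesterone bearing three extra hydroxyl groups**, provisionally assigned to carbons 6, 11 and 16. Simpler metabolites such as pregnanediol may carry information, but an assay confined to them will overlook this one.

Begin with the established line. Hydrolyze and extract its 24-hour urine, prepare methyloxime-trimethylsilyl derivatives, and acquire full scans beside those of same-sex wildtypes. Retain the peaks that the clinical library cannot name.

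Next, search the mutant-enriched peaks for a match to C21H34O5, using this relation:

Derivative mass = parent mass + 29 × ketones + 72 × hydroxyls.

A parent of 366 with one ketone and four hydroxyls yields 683, and should fragment to m/z 652 and 562. These predictions need confirmation. They also fit tetrahydrocortisol, so assignment requires the complete spectrum and retention index.

Then take quantifier and qualifier ions from the recorded spectrum. Derive a cutoff for each sex, and verify it against independent genotyped animals and plasma progesterone. Without an authentic standard, the structure stays provisional and the amounts semiquantitative.

Finally, repeat the full-scan comparison in the new line. Elevation of this peak together with plasma progesterone supports impaired activity. A normal value does not prove the allele harmless, because experience with the marker is narrow, its diagnostic accuracy is unknown, and the pattern may vary with mutation, strain and age.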